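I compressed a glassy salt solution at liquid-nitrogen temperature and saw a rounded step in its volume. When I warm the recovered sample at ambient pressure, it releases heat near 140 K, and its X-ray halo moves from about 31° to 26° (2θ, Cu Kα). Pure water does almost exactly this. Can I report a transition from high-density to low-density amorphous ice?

**Best answer:** Not yet. A solute-dominated glass can do all three things by simply relaxing, because it becomes mobile and sheds its densification at about the temperature where water transforms. Find out whether your dense and expanded states have different glass transitions.

Pressure-anneal your sample, pure water and a concentrated reference: warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. In the calorimeter, heat just past the first exotherm without crystallizing, anneal near 128 K for 30 minutes, cool and rescan.

The first scan matters most. A separate, lower glass transition, near 120 K for LiCl at 30 K/min, supports polyamorphism. One large transition near 140 K in both scans, matching the concentrated reference, indicates relaxation. Seeing it only in the rescan settles nothing, since polyamorphic samples can show it there too.

Confirm with diffraction about every 2 K, looking for a jump with coexisting halos versus smooth drift. Broad halos can disguise a jump, so require agreement with calorimetry. Results are mixed between labs, so check this on your own concentration series.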